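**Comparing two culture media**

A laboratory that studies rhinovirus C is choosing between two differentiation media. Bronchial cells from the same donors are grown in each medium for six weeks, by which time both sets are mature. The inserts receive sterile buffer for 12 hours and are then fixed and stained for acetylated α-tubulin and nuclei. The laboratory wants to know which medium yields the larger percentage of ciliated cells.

Tuft counts can mislead after rhinovirus C infection, when ciliated cells may lose apical tubulin yet retain FOXJ1. Identity is then better assigned by FOXJ1, although reports are mixed and the effect should be checked against mocks.

These mature cultures received only buffer, so that cause is absent and ordinary scoring is appropriate. In randomly chosen fields, count the cells with an apical tuft, divide by all cells counted, and multiply by 100. Compare the media within each donor. No additional lineage stain is needed.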